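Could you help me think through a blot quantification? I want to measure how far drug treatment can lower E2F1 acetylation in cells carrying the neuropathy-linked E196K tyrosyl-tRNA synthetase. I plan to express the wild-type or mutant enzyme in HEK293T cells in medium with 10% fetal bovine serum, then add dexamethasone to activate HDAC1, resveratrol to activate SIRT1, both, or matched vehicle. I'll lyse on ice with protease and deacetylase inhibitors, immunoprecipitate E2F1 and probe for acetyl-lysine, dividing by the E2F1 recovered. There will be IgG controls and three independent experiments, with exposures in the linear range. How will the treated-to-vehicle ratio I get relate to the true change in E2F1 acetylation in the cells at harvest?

The quantity measured is acetyl-lysine signal per unit of recovered E2F1. Dividing the treated value by the vehicle value cancels constant factors such as antibody sensitivity, while normalising to recovered E2F1 corrects for changes in abundance or precipitation yield. A distortion therefore requires something that alters the marks after harvest or adds signal that does not belong to E2F1.

One concern is that dexamethasone and resveratrol have many targets and could change acetylation without acting through HDAC1 or SIRT1. That is quite plausible, particularly for resveratrol, which also binds tyrosyl-tRNA synthetase itself. However, an acetyl group lost by any route is still truly lost, and the blot reports it correctly. Even a large off-target contribution would affect only the attribution of mechanism, leaving the measured change valid.

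Deacetylation in the lysate could also shift the ratio if it continued at different rates in treated and vehicle samples. It would need to remove a substantial share of the marks, which is unlikely on ice with inhibitors covering both enzyme classes, such as trichostatin A and nicotinamide. Finally, signal from antibody heavy chain or a nearby protein could pull the ratio towards one. For example, uncorrected background making up a fifth of the vehicle band would turn a true 0.5 into 0.6. The IgG controls should expose heavy-chain and nonspecific signal, and nothing described suggests a large residual contribution.

The treated-to-vehicle ratio should therefore approximate the true fold change in acetylation per E2F1 molecule at harvest, within ordinary blot precision. A background-corrected ratio of 0.5 means roughly half as much acetylation. It is an average over the harvested cells and the sites the antibody recognises, and it does not give the absolute fraction of E2F1 acetylated. With each construct compared against its own vehicle, the plan measures the intended change.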